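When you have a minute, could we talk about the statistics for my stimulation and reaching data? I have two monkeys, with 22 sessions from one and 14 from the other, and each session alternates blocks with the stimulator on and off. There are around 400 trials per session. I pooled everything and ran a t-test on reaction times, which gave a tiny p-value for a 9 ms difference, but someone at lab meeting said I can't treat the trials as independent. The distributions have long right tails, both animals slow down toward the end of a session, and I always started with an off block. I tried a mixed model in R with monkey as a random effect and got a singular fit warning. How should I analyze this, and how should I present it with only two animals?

Analyze each monkey separately, with the session as your unit of replication. Your colleague is right that neighboring trials are correlated, but the bigger problem is order. Because off always came first, on blocks fall later on average, so slowing alone could produce a 9 ms increase. If stimulation shortened reaction times, the drift may be hiding part of the effect.

Take the median reaction time in each block, which handles the long tails. Compare each on block with the average of the off blocks on either side, dropping any final unflanked on block. This cancels linear drift. Average those differences within each session, then report a mean, 95% confidence interval and one-sample t-test across the 22 sessions, and again across the 14.

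The singular fit most likely arose because two animals cannot support an estimate of between-monkey variance. For a trial-level check, fit each monkey with lmerTest using log(rt) ~ stim + splines::ns(trial, 3) + (1 + stim + trial_z | session) + (1 | session:block), where trial_z is standardized trial number. Add target direction if it varied. If that is singular, remove the random effect correlations first. Should the two approaches disagree, inspect the time course before trusting either.

A useful control is to apply the same block labels to any sessions without stimulation, where the effect should vanish. Also repeat the analysis without the first block, in case of warm-up, and check error rates for a speed and accuracy tradeoff. In future sessions, randomize the starting condition.

For the figure, give each monkey a panel showing every session's difference with the mean and interval, alongside reaction time across the session. Two animals is normal in primate work. State the fixed order, and limit your claim to these animals, for example, "Stimulation changed reaction time by X ms in monkey A and Y ms in monkey B."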